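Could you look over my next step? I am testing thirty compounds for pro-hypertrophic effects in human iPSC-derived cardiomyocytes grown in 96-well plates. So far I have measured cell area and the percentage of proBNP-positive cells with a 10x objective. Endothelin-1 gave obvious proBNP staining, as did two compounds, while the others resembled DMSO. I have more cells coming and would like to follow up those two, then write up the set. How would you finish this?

Keep all thirty in the follow-up, and let qPCR for NPPA and NPPB decide. Your twenty-eight negatives are unresolved, because a compound can double or even quintuple these transcripts and still look like DMSO. Endothelin-1 is so strong that its staining says little about your sensitivity to weaker agonists.

Check that one well yields enough RNA. Then dose cells at least 30 days old for 24 hours, without serum and below toxic concentrations. Alongside DMSO and endothelin-1, run 10 nM bryostatin-1 to show that you can detect a moderate response.

For each gene, ΔCq is its Cq minus the average for ACTB and 18S, and fold change is 2^−(ΔCq compound − ΔCq DMSO). Repeat in four or five differentiations, counting each once.

Choose a cutoff from your DMSO scatter; 1.5-fold is only an unvalidated first guess. Write "inactive" only where both controls worked and both genes' confidence intervals lie wholly beneath it. Repeat borderline compounds.

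The evidence on imaging is narrow, so stain some bryostatin-1 wells to see how your line behaves. Describe transcript hits as signaling unless you also demonstrate enlargement.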